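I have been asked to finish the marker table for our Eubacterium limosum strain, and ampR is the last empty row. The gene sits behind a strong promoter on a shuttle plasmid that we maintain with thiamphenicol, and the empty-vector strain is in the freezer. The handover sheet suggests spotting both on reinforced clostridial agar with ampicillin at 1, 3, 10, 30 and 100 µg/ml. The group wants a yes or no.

Each spot will reflect one gene meeting one drug in one medium, so ampicillin plates alone cannot give me a no. In this species, ampR can fail there yet protect in broth and select on carbenicillin agar at roughly 15–25 µg/ml. Jumping from 10 to 30 would skip that window. I will compare both strains on both drugs, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. The range rests on thin evidence, so I will remeasure it and score each combination separately.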